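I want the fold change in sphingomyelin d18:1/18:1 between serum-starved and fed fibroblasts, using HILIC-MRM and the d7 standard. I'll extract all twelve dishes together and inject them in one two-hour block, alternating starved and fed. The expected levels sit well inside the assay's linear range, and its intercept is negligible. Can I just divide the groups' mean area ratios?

I would worry about the slope if I were comparing concentrations across plates or days, where sphingolipid calibration can drift even against a deuterated analogue. That job would need a curve on every plate.

My extracts, though, share one preparation and alternate within two hours. Both groups see the same slope, and with a linear response and negligible intercept it cancels on division. Extra curves would add nothing to this comparison. I'll divide the starved group's mean analyte/d7 ratio by the fed group's and report that fold change.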